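A step meant to make one chemical change can make others, depleting the form you expect.

In radiochemistry, amino acid esters are heated under basic conditions to attach fluorine-18. The base can also flip their handedness, so successful labeling delivers less of the wanted mirror form than the radioactivity suggests.

In biochemistry, a lysate used to synthesize a protein can also phosphorylate it. That speeds its conversion to a protected form in a later degradation assay, and the degradable share is underestimated.

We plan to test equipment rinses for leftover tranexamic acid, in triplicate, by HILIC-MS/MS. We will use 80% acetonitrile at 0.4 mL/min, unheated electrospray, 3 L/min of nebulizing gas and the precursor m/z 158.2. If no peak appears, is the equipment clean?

Here one form stands for the whole substance after a reactive step, so anything converted to another form will look absent.

| Step | Expected form | Extra form |
|---|---|---|
| Labeling | Original handedness | Mirror image |
| Synthesis | Unmodified protein | Phosphorylated protein |
| Electrospray | [M+H]⁺ | [M+ACN+H]⁺ |

Dirty equipment could therefore pass.

With an unheated probe, high gas and liquid flows can move nearly all this drug's signal into the acetonitrile adduct, and strong drying may not undo it. This side product, unlike the others, is worth keeping, since it can quantify roughly sixfold lower in plasma. Scan a standard through the column. If the adduct dominates, monitor 199.3 → 95.1, and verify a rinse spiked at the cleaning limit before accepting any negative.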